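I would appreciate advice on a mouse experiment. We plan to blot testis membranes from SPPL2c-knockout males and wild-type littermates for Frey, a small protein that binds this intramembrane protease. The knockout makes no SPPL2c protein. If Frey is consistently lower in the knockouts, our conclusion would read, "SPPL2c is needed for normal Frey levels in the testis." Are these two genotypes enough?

Yes, they are enough for that sentence. Extra mutants become necessary when you ask whether the effect depends on cleavage. Replacing a catalytic aspartate in SPPL2c both stops cutting and loosens the association with Frey, and in coexpression such mutants lose an effect on Frey that an inactive PAL-motif mutant keeps. A claim about proteolysis would therefore need an inactive version with its aspartates preserved.

Your claim concerns the whole protein, and the whole protein is what your knockout removes. It holds whether SPPL2c acts through binding, cutting or both.

Collect testes from several age-matched males of each genotype and prepare the membranes in parallel. Confirm the absence of SPPL2c, quantify Frey within the linear range of detection, and normalize to total protein, counting each animal as one replicate. Check histology or a germ-cell marker so that a shortage of Frey-expressing cells is not mistaken for less Frey per cell.

Go ahead with the two genotypes, and if Frey is reproducibly lower, use your sentence as written.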